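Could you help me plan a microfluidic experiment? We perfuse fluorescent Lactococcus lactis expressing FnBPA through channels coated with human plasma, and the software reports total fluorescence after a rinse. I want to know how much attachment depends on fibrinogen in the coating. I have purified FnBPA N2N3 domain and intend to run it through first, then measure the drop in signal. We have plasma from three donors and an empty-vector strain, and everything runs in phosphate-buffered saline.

Make ClfA N2N3 your main blocker. It binds the same end of the fibrinogen gamma chain as FnBPA does.

The reason is that FnBPA also promotes attachment between bacteria. Its domain could occupy fibrinogen and then catch passing cells by their own FnBPA. The channel would stay bright, and you would underestimate fibrinogen's contribution or miss it entirely. Zinc encourages such interactions, but a buffer with none added is no guarantee against them.

1. Coat four channels with each donor's plasma. Assign them to buffer, ClfA N2N3, FnBPA N2N3 and a ClfA variant that you have confirmed cannot bind fibrinogen. Prepare matching channels for the empty-vector strain to establish background.
2. Load each protein at a starting concentration of 6 µM, stop the flow for 40 minutes at room temperature, and rinse.
3. Perfuse well-dispersed bacteria, keeping density, shear and duration identical.
4. Photograph at least ten preset fields per channel at a magnification that resolves bacteria. Total fluorescence cannot distinguish an even layer from a few heaps.
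5. Within each donor, calculate 100 × treated mean signal / buffer mean signal. On coded images, also measure the fraction of bacteria in clumps, using a fixed definition that excludes ordinary lactococcal chains.

A drop with ClfA but not its inactive variant supports attachment through fibrinogen. If the FnBPA domain meanwhile leaves the signal unchanged and produces new clumps, suspect bridging and let the ClfA result guide you. Where a blocker changes neither signal nor clumping, verify its activity and titrate it. Some attachment may persist because FnBPA also binds plasma fibronectin.

Bridging is still a hypothesis, drawn from limited work on a related adhesin in static assays. You can test it in your device by coating a channel with the FnBPA domain alone and checking whether it retains the expressing strain but not the empty-vector strain.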